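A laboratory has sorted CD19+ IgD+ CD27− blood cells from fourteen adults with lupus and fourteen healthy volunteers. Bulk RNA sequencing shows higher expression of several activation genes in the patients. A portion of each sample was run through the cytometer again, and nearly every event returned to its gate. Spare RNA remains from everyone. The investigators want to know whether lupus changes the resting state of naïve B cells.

Begin with what enters the tube. A sorter selects surface staining, so a memory cell with IgD and little CD27 is collected alongside naïve cells. It passes again on reanalysis, which therefore cannot establish its identity.

Let f be the memory fraction, and let N and M be a gene's mean expression in naïve and memory cells. Assuming similar RNA content per cell, the measured expression is:

E = N + f(M − N).

If lupus changes neither cell type, the groups still differ by:

ΔE = (f in patients − f in controls)(M − N).

For a gene expressed ten times more strongly in memory cells, raising f from 0.05 to 0.20 would nearly double the signal. We therefore need an estimate of f that is independent of staining. Receptor mutations supply one, because most memory cells carry them and naïve cells essentially do not.

1. Sequence receptors from every donor's spare RNA, or reconstruct them from the existing reads.
2. Record isotype and mutations per sequence. Isotype alone misses unswitched memory. One or two mutations do not establish memory identity, whereas ten or so are typical of it.
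3. Compare the memory-like share between groups. Treat bulk read fractions as approximate, especially since plasmablasts contribute disproportionate amounts of immunoglobulin RNA.
4. If the shares are low and similar, proceed. If they differ, repeat the analysis with that share as a covariate, or confirm the result in single unmutated cells.

No standard value can replace this measurement. Evidence is limited and mixed: gates drawn on sequencing-based protein measurements can contain nearly a third memory cells, while healthy fluorescence sorts appear far cleaner, for unknown reasons.

Consider additional CD20, CD21 and CD24 gates only if you find contamination. They sacrifice cells, have been evaluated only computationally and outside autoimmunity, and leave the link between f and disease in place.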